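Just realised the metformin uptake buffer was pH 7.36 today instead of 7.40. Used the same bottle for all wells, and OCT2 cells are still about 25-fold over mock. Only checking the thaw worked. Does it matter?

No, it doesn't matter. A difference of 0.04 pH units is about the everyday uncertainty of a pH meter, and metformin is essentially fully charged at either value. Every well had the same buffer, and 25-fold over mock shows that the cells have come through the thaw with good OCT2 activity. Note the actual pH and carry on, with no need to repeat.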